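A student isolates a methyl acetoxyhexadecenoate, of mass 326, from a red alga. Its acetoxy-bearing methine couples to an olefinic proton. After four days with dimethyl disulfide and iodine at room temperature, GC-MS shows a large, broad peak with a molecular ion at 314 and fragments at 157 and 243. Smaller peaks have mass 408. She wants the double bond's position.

**What is the large peak?**

It contains two overlapping allylic mono(methylthio) isomers. Simple addition would give 420, but an allylic acetate mainly trades acetate for methylthio, losing 12 mass units and staying unsaturated. The tris(methylthio) compounds at 408 are normally still minor after four days.

**Do the fragments fix the original bond?**

They do not. Each equals 86 plus a flanking group, giving 71 for pentyl and 157 for the ester side. That places the allylic unit at carbons 9 to 11, but one precursor puts sulfur at either end. She should hydrogenate untreated material over Adams' catalyst, ensure it is acetylated and methylated, and read the alpha-cleavage ions. Oxygen at carbon 9 means a 10,11 bond, whereas oxygen at carbon 11 means a 9,10 bond.

**Would the free alcohol behave identically?**

No, it would give mostly the normal bis(methylthio) adduct within a day. However, hydrolysis in acetonitrile/HCl would destroy that adduct and return her largely to the same thioether pair.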